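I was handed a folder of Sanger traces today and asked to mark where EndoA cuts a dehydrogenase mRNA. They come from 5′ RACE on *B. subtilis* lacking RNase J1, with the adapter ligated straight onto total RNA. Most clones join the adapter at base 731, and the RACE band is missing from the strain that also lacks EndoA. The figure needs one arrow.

I should put the arrow between 728 and 729, pending confirmation. This RACE captures only monophosphate ends, whereas EndoA makes hydroxyl ends. In these cells, an unidentified activity shortens such fragments by two bases and leaves them ligatable. Clones beginning at 731 therefore point to an original start at 729, and picking more colonies would just repeat the displaced answer.

I'll check for EndoA's motif there and redo the ligation after kinase treatment. If junctions at 729 appear, the arrow stays.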